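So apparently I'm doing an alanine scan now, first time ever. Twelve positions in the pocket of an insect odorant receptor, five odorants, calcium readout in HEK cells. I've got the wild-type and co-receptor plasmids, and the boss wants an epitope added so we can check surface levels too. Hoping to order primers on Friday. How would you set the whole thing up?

I'd validate the tagged receptor before making mutants, since tags can affect odorants differently.

1. Try HA at each end with a short linker. Only the C-terminus is extracellular, but tagging there can impair function. An N-terminal tag needs surface biotinylation instead of intact-cell staining.
2. Compare both with untagged receptor, using full curves for all five odorants and 1:1 Orco.
3. Order tagging and mutagenesis primers together on Friday, changing native alanines to glycine.
4. Mutate the better construct and sequence each plasmid.
5. Run eight concentrations in triplicate on three days, including wild type, Orco alone and vehicle. VUAA1 checks Orco function.
6. Report EC50, maximum response and surface level together, so poor trafficking isn't mistaken for altered recognition.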